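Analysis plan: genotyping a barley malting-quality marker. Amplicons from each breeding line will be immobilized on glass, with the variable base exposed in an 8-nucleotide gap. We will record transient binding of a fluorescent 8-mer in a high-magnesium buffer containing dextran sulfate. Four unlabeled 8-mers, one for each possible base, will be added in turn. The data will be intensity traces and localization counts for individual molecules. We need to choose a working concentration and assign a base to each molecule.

Measure dwell time as well as event frequency at every competitor concentration. At 100–600 nM, a complementary oligo can markedly shorten probe binding even without a designed toehold, so a model in which it only fills vacant gaps can overestimate dwells.

On amplicons of known genotype, we will hold the probe at 100 nM and titrate matched and single-mismatch competitors separately at 0, 100, 300 and 600 nM. We expect dwell and total binding to fall together, with much weaker suppression by the mismatch. Where distributions need two exponentials, we will calculate τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁ and a₂ as component populations. We will then try 1/τ = 1/τ₀ + kC, fitting k against concentration C. Shorter exposures will test for missed events, and a closing competitor-free movie will test for lost sites.

We will adopt the concentration that best separates match from mismatch in localizations per molecule. For well-sampled molecules, the competitor giving the fewest localizations identifies the base.

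Dwell shortening is not seen consistently across laboratories. If our dwells stay flat, we will use pure blocking.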